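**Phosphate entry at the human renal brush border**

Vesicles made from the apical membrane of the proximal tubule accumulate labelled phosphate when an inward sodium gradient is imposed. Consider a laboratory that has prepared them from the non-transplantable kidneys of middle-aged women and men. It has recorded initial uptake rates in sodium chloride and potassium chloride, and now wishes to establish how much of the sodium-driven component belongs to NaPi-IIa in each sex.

The assignment requires two inhibitors of different breadth. BAY-767 selectively removes NaPi-IIa activity. LC-1, though introduced as a NaPi-IIa inhibitor, removes NaPi-IIb and NaPi-IIc activity too. These relatives matter little in mouse kidney, but in human vesicles, reliance on LC-1 alone inflates the answer by approximately 20–40 percentage points.

Each compound is first titrated in the vesicles over 1 nM to 100 µM. Triplicate aliquots are then assayed with vehicle or either inhibitor in both salts, for ten seconds at 25°C and pH 7.4 in 1% DMSO. The sodium-minus-potassium rates are designated V (vehicle), S (BAY-767) and P (LC-1).

For each donor, the NaPi-IIa fraction is (V − S)/V, the NaPi-IIb/c fraction is (S − P)/V, and the non-SLC34 fraction is P/V. Results are grouped by sex and age.

These fractions are only as reliable as the inhibition. If the BAY-767 curve never flattens, NaPi-IIa may be underestimated, and if the LC-1 curve never flattens, the residual fraction may be overestimated. The procedure leaves NaPi-IIb and NaPi-IIc unresolved and describes isolated membranes rather than the intact kidney.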